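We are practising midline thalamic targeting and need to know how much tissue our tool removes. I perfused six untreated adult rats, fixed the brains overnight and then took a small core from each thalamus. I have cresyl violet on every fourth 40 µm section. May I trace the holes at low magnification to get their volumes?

Cresyl violet stains both neurons and glia. That matters after NMDA lesions in living animals, where glia occupy the neuron-free zone and low-power tracing can miss half or more, making NeuN preferable.

Your cores were taken after fixation, so no neuronal death or gliosis could follow. The border is simply where tissue ends, and your plan is sound. Trace each hole and multiply summed area by 0.16 mm to obtain its volume in processed tissue. Tracing accuracy varies between labs, so check several edges at high power.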